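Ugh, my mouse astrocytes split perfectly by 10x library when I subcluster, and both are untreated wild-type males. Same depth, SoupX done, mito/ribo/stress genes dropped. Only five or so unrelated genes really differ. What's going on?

Most likely a few library-specific technical genes are driving your PCA. Within one fairly uniform cell type there is little competing variation, so five strong genes can split the cells perfectly. Their names are the quickest way to tell the causes apart.

1. Library background is my first bet. Look for Gm42418, AY036118, Gm26917, Lars2, Cmss1, Cdk8 or Camk1d. Several look like ordinary genes, but they can rise together across a whole library. Misassigned rRNA or repetitive reads are a plausible cause, though that isn't certain for every gene. An Rpl/Rps filter only removes ribosomal protein genes, and SoupX often leaves these behind. Exclude them and Malat1 before normalizing, since they can take a sizable share of the counts, but keep the original counts for checking.

2. The libraries may have been processed differently. Suspect this if a gene is exactly zero in one library across all cell types, or appears under two names. Compare the reference, Cell Ranger version and intron setting in the web summaries, and rerun both identically if they differ.

3. The mice may differ. Xist against Ddx3y, Eif2s3y, Kdm5d and Uty means a missexed animal or sample swap. Other on/off genes can reflect substrain, while Dbp, Per1, Fkbp5 or Sgk1 suggest collection time or handling. Check the animal records and treat mouse as a batch.

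Plot the five genes by library in your other cell types, since a few unrelated genes shifting the same way everywhere suggest an artifact, even if they aren't listed above. Then remove them from the variable features and rerun scaling, PCA, neighbors, clustering and UMAP. If the libraries mix, record the exclusion and carry on. Reapply it whenever you subset, because FindVariableFeatures or SCTransform will bring them back.

If the split persists, inspect the loadings of the separating PC for a broader, weaker shift. Agt and Slc6a11 against Mfge8 would suggest the dissections captured different regions, which is real structure to preserve. Otherwise, Harmony on library is reasonable for two replicates like these. Keep the unintegrated expression values for marker testing, and trust the subclusters that appear in both mice.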